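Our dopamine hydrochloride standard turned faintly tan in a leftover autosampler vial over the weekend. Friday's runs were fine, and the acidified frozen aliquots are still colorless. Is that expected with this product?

Yes, that's expected, and it doesn't suggest a bad lot. Dopamine in solution oxidizes in air to a quinone, which goes on to form brown, melanin-like products. A weekend in an autosampler vial is plenty of time, especially near neutral pH or with light, warmth or trace metals. Friday's results stand, and your colorless, acidified frozen aliquots should be fine.

Discard the tan vial and thaw a fresh aliquot for the next run. Make working standards that day in acidic diluent, such as 0.1% formic acid for LC-MS, and keep them in amber vials with the tray at about 4 °C. For long sequences, reinject a midrange standard every ten or so samples, since peak area can fall before you see any color.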